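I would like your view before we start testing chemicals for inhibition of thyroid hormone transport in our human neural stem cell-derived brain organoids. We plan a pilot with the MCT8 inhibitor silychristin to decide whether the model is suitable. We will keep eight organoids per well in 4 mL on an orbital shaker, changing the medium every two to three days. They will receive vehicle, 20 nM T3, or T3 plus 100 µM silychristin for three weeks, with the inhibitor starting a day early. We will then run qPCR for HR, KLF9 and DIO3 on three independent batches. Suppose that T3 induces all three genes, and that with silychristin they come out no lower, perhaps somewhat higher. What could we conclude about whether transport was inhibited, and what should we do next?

My first temptation is to say that transport was not inhibited, but would successful inhibition have looked any different? These transcripts report receptor activation after three weeks, whereas silychristin slows movement across a membrane.

Depending on protein binding in the medium, 20 nM T3 could be well above what saturates the response. With repeated replenishment, even slow entry through residual MCT8 or other carriers, such as MCT10 and the LATs, might keep the receptors occupied. MCT8 also mediates efflux, so blocking it could greatly slow uptake while barely changing the eventual intracellular level. I could therefore get your result with a fully effective inhibitor.

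Could inhibition really have failed? Too low a nominal dose or too late a start seems unlikely, given pretreatment at 100 µM with a compound active below micromolar levels. However, it might decay between feeds or penetrate poorly, or the organoids might have little functional MCT8. Induction by T3 rules out unresponsive tissue, but does not identify the entry route.

I would not read the slight rise as proof of trapped T3, either. Three weeks at that dose could alter cell composition, health or reference genes, and there is no inhibitor-only arm to reveal this. With three batches, it could also be noise.

Lowering T3 and shortening exposure might make qPCR more sensitive, but another negative would leave me with the same ambiguity. I would conclude that the organoids respond to T3, and that both transport inhibition and model suitability remain undetermined.

Next, I would measure uptake of labeled T3 directly in previously untreated organoids from three batches, after brief pretreatment with vehicle or 0.1, 1, 10 or 100 µM silychristin. My two precautions would be to sample several times over roughly 5 to 30 minutes, so that rates come from the linear phase, and to subtract an identically washed, ice-cold blank for surface binding.

I expect reduced uptake, with moderate confidence because MCT8's share in these organoids is unknown. A reproducible, concentration-dependent reduction would justify screening with that readout.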